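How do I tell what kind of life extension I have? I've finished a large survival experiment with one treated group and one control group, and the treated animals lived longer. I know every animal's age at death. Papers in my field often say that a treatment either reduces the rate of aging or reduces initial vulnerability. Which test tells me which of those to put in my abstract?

No test on a single cohort settles that. Write that treatment extended survival, give the Cox hazard ratio and curves, and say that the type of effect awaits replication.

Those papers usually fit the Gompertz model, h(t) = a·exp(bt), and name whichever parameter changes significantly. But the estimates work like a seesaw, with early deaths pushing a up and b down. A repeat can deliver the same overall benefit with a very different split. Even an extremely small P value ignores differences between cohorts.

You can still fit both parameters per arm, timed from the start of treatment, and report a and ln(2)/b with intervals as descriptions of these animals. If they suggest higher initial risk but slower aging, suspect compensation first.

To earn a label, run an independent cohort and fit it separately. Compare treatment effects on slope with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), then do the same for log(a). Look for matching direction and magnitude, beyond a merely nonsignificant z.

The evidence for this instability comes from limited mouse work, so its frequency in your species is something your repeats will have to show.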